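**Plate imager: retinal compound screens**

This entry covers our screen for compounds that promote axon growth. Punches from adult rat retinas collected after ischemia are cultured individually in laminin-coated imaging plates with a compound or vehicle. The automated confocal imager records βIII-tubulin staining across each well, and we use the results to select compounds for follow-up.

Most users first try the total outgrowth area setting. However, ischemia increases glial migration, and some of those glia express βIII-tubulin, which can create false hits.

1. Include a GFAP stain, because it identifies migrating Müller cells and astrocytes.
2. Place a ring 200 µm beyond each punch's edge to standardize scoring.
3. Count only thin, continuous, tubulin-positive, GFAP-negative fibers crossing it, since glia can also reach that far.
4. Review overlaps blind in optical sections, because automatic GFAP masking erases axons growing along glia.
5. Select hits by crossings relative to vehicle, so that selection reflects axons.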